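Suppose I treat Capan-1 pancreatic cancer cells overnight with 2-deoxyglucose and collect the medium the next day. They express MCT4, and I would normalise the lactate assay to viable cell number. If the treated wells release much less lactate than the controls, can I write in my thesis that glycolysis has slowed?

Yes. The awkward case is partial inhibition of lactate transporters, where glycolytic pancreatic cultures keep releasing almost as much lactate, possibly because it builds up inside and pushes efflux back up. That outcome varies between labs, so anyone using a transport inhibitor should check their own cells.

Your treatment is 2-deoxyglucose, which cuts production itself. No adjustment in export can release lactate that was never made, so you need no permeability assay. Compare lactate released per viable cell over the same interval, and report the decrease as slower glycolysis.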